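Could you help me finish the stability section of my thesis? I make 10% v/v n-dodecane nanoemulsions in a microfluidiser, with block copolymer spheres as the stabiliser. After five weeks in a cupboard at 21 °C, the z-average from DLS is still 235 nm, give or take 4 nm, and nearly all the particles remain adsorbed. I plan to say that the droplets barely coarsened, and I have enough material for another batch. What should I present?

Hold that claim for now, because both the z-average and the adsorbed fraction can stay steady while dodecane droplets ripen. You need to present full distributions.

Today, compare your earliest and latest DLS polydispersities, treating a definite increase as broadening.

Next, make that batch and follow replicates weekly from day zero by analytical centrifugation, which resolves sizes by separating them. Plot the volume-weighted cumulative curves together. Tabulate the mean, any coarse population and especially the distribution's standard deviation, judging changes against replicate variation.

Until then, describe the amount of coarsening as undetermined.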